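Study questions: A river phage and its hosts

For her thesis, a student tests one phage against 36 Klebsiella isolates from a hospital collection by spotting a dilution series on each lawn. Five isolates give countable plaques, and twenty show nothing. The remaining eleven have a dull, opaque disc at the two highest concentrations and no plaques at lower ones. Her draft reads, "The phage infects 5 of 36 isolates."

**1. What do her plates allow her to say?**

Five isolates are confirmed hosts, and the eleven with discs are undetermined. A disc may reflect abortive infection, capsule digestion or lysis from without. It may also conceal replication too slow or limited to produce plaques, so her draft could undercount hosts.

**2. How should she resolve the eleven?**

She should infect each in exponential-phase broth at roughly 0.1 phage per cell and shake at 37 °C for 24 hours. Starting and final samples, freed of cells, are titrated on the propagation strain. Her controls are phage alone, isolate alone, and phage with the propagation strain. She needs at least two independent experiments, each in duplicate.

**3. Which results would change her count?**

She adds any isolate whose log10(final titre / starting titre) shows a reproducible rise beyond titration error and the phage-only change, repeating borderline cases. These are reported as "amplified in broth without forming plaques", and the others as "no amplification detected under these conditions". Claiming growth suppression would require separate killing curves.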